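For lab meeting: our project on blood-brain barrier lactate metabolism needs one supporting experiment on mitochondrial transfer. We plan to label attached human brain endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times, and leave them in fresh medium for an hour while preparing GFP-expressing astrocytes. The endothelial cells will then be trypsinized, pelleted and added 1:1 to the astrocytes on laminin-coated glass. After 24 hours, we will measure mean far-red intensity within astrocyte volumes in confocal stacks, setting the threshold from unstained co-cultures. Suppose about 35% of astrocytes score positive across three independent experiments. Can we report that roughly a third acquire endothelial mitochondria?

The measurement is far-red fluorescence inside astrocytes, whereas the claim concerns organelles. The two are equivalent only if the dye stays with the mitochondria originally labeled.

Some alternative sources of signal are readily handled. Unstained co-cultures account for autofluorescence, and GFP is spectrally too distant to bleed appreciably into the far-red channel. Three rinses, an hour in fresh medium and pelleting should remove most free dye left from the labeling solution. Confocal sectioning reduces confusion with overlying endothelial cells, although thin, closely apposed processes remain difficult to separate.

The dye carried inside the donors is a more serious matter. MitoTracker Deep Red is a membrane-permeant cation that accumulates in polarized mitochondria. Its thiol-reactive group anchors some of it to proteins, but the unreacted fraction can leave and accumulate in a neighboring cell's own mitochondria. Washing does not exhaust that reservoir, and here it sits beside an equal number of astrocytes for 24 hours. The resulting signal would be intracellular, mitochondrial in shape and above the unstained threshold, even if no organelle had moved.

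Agreement across three experiments cannot distinguish these explanations, since dye transfer would also be reproducible. Nor does having only 35% positive help, because the astrocytes in closest contact with donors could receive the most dye. Even a negative conditioned-medium control would leave contact-dependent dye exchange unresolved.

There is therefore a substantial risk that dye redistribution accounts for much or all of the 35%, and it should not be reported as mitochondrial acquisition. The experiment should be repeated with endothelial cells stably expressing a matrix-targeted protein such as mito-mCherry, scoring astrocytes that contain discrete labeled mitochondria fully enclosed within the GFP volume.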